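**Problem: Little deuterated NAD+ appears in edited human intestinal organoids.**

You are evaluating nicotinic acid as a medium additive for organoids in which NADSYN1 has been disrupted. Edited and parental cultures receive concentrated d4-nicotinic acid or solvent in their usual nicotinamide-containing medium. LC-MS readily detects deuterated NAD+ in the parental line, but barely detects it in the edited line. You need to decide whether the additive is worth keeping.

The customary test equates incorporation with usefulness, which overlooks synthesis that sheds the label. Where BST1 is present, nicotinic acid riboside (NAR) can give up its deuterated base and accept unlabeled nicotinamide. Cells then convert the product, nicotinamide riboside (NR), into NAD+ without needing NADSYN1.

**Remedy:** Requantify every NAD+ isotopologue from M+0 to M+4 against standards. Apply a natural-abundance correction and normalize to the amount of cellular material. For each line, subtract the solvent average from the treated average for total, unlabeled, and labeled NAD+. Obtain confidence intervals from independent cultures. An increased total shows that the additive enlarges the pool, however little deuterium appears.

**Diagnosis:** Suspect base exchange when M+0 accounts for the extra NAD+ and the same extracts contain more labeled NAR and more unlabeled NR. If those ribosides are unchanged, decreased NAD+ breakdown could be responsible. Inspect nicotinamide too, since exchange can introduce label once that pool acquires it.

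**Caution:** This bypass rests on limited mouse and purified-enzyme evidence, and probably requires plentiful BST1 and NAR. Check BST1 expression in your organoids and whether disrupting it eliminates the response.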